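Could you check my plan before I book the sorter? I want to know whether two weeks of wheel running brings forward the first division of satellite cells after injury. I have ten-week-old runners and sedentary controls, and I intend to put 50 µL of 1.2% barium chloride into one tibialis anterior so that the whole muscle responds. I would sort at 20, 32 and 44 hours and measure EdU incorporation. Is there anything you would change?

Cut the injection to 10 µL of 1.2% barium chloride in runners and controls alike. Full coverage with 50 µL costs most of the satellite cells and holds back the survivors' first division, which is your readout. Save that volume for late regeneration endpoints, when the difference has faded. Next, count cells per muscle at 18 and 48 hours against uninjured mice, since 10 µL has not been established as ideal. Expect about half to be missing at 18 hours. Finally, present absolute counts with your EdU results, which describe survivors only.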